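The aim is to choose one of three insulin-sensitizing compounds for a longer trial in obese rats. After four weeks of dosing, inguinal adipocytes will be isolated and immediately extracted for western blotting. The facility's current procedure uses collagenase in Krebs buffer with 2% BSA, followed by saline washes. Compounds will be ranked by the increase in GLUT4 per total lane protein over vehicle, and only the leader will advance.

The ranking requires one amendment: cells will be digested and washed without BSA. Adding washes would be insufficient, since retained albumin displaces cellular protein from a fixed load and can produce a 60–65 kDa band resembling GLUT4. True loading is nominal loading × (1 − albumin fraction), so the cleanest preparations could decide the winner.

Cell recovery should be similar, though this is not well established. Before dosing ends, we will isolate a spare fat pad both ways, checking yield and anti-BSA staining. Bands that rise and fall with albumin will not be scored.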